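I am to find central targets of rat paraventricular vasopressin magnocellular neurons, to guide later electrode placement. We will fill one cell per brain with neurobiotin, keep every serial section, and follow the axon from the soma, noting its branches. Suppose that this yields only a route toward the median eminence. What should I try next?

Lost tissue would be the usual worry, but we will have every section. What bothers me is "the axon", which fixes a number before anyone has looked. A search for one thing stops at the first match, and further examples get filed as something else. These neurons can send two to four axon-like processes from the soma and proximal dendrites, so a central projection could be sitting among my supposed dendrites, and I would wrongly rule out its target.

I will return to the soma at 100×, list every process, including those in adjacent sections, and follow each to its end before naming it. Long travel at constant diameter, extensive thin beaded branching or the glutamate transporter vGluT2 will qualify it as axon-like. Independent axons, collaterals and short ambiguous beaded processes get separate counts. Where label vanishes at the stria medullaris, fornix or internal capsule, I will search along the tract and its targets, marking any connection across the gap as inferred.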